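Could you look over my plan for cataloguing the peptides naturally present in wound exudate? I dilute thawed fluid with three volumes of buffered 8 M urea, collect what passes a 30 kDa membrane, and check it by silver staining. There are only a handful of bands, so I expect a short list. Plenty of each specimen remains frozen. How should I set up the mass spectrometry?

Revisit the extraction before booking instrument time. Urea by itself recovers wound peptides poorly through these membranes, so both your gel and your eventual list would understate the fluid's complexity.

Take three 100 µL portions of one specimen and give each 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Leave one as the control, include RapiGest at 0.05% final in the second, and include trifluoroacetic acid at 0.1% in the third. After 30 minutes at room temperature, spin through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Wash with 100 µL of the matching buffer and pool.

Run the filtrates side by side. Extra bands with either additive mean your original preparation was limiting.

For spectrometry, acidify 80 µL with 5 µL of 10% formic acid, desalt on StageTips and inject undigested. Search with nonspecific cleavage at a 1% false discovery rate, then build your catalogue using whichever buffer yields the most unique peptides.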